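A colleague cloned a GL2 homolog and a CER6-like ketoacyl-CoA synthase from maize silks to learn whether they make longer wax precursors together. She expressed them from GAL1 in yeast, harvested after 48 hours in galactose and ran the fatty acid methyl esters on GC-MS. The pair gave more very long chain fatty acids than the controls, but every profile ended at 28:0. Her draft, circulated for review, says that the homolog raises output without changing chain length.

Repeat the experiment with the constitutive GPD (TDH3) promoter, on glucose, for 72 hours before keeping that sentence. Her profiles end where yeast's own products end. Under two days of galactose induction, a maize pair can simply make more of those products even though it can reach 30:0 under the GPD regime. Which of the three changes matters is unknown, so she should make them together.

1. Keep the CER6-like synthase, and move both genes behind GPD on high-copy plasmids.
2. Transform a wild-type diploid with its native elongase intact. Prepare empty-vector, synthase-only and accessory-only controls in the same strain.
3. Grow replicate cultures in selective glucose medium at 30°C for 72 hours.
4. Run dilute standards to establish that traces of 30:0 and longer products would be seen.
5. Score total amount and longest chain separately. Extension is supported if the pair makes a longer product that every control lacks.
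6. Confirm the outcome in a second diploid strain.

She should resist switching to an ELO3 deletion haploid for a cleaner background. Such hosts can show no extension even under GPD with expression confirmed, although it is unclear whether the deletion or the ploidy is responsible.

For now, the draft should give the promoter, medium, time and host, and say that these conditions may conceal extension. If she wants to know which condition matters, she can compare GAL1 on galactose with GPD on each sugar, harvesting at both 48 and 72 hours.

A new peak would need careful wording too. It could depend on yeast components, and would prove neither direct binding nor the mechanism in silks. Maize reaches about 34 carbons, beyond what she should expect from yeast, so claims about the plant need mutants or complementation.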